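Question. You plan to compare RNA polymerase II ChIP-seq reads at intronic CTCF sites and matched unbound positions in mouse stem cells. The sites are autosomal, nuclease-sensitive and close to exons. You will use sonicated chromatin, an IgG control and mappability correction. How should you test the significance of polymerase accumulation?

Model answer. The groups differ in structure, and when structure contributes to a score, a significant difference may reflect nothing else. Template-scaled brain scans can similarly overstate dopamine transporter binding in people who merely have small heads.

Here, probably through accessibility, CTCF sites can supply two- to threefold more input DNA. Testing ChIP counts alone would declare accumulation, even with corrected mappability and flat controls.

Test ChIP reads per input read instead. Sequence matched input to similar depth and, in each bin, apply Fisher's exact test to ChIP and input counts at both site classes. Shuffle site labels, tightening the threshold if clearly over 1% of shuffled bins reach P < 0.01. Significance still does not establish occupancy, so inspect input for a dip and confirm any excess by GRO-seq.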